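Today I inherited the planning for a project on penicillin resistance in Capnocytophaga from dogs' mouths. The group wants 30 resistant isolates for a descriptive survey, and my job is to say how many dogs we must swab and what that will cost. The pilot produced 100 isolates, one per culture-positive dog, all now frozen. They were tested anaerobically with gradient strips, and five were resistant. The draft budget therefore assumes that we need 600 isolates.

The whole budget hangs on that 5%, and I doubt it. Strips tend to put penicillin MICs too low in anaerobically grown Capnocytophaga. If they overlook around half the resistance, we would swab twice as many dogs as necessary and discard isolates we wanted. Support for that magnitude is slim, though, so I cannot simply halve the budget. I need our own reference rate.

The informative tubes are the 95 labelled susceptible. Repeating just the five positives could only keep the rate level or lower it. I will request agar dilution on everything, with a random draw from the 95, plus those five, as my fallback.

For that I need Brucella agar supplemented with 5% sheep blood, vitamin K and hemin, carrying penicillin in twofold steps across the breakpoint. Each spot gets about 100,000 colony-forming units, and reference strains go on too. I will read the plates after 48 anaerobic hours and wait longer only if growth without drug is weak. The breakpoint must be the same for plates and strips.

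Next I will see whether strips are fit for screening in the main project. At least 90% of paired MICs should be within one doubling dilution, and at least 90% of calls should match. I will mark mismatches that only just cross the breakpoint. Good overall agreement could still conceal many misses, so I also want false-susceptibles divided by reference-resistant isolates, the very major error rate, to be at most 3%. Dividing by all 100 would disguise the problem.

My planning rate, R, will come from agar dilution. Under the fallback, R = p + (1 − p)q, where p is the confirmed strip-resistant share and q is the share of retested susceptibles that turn out resistant. The missed proportion is then (1 − p)q/R. Provided we screen by agar dilution, we need about 30/R isolates, which I will convert to dogs using the pilot's culture yield, with a margin for chance.

If nobody can pour the plates, I will try nitrocefin, knowing that negatives settle nothing. The proposal would then quote five of 100 by strip, with its interval, and explain that the susceptible calls are unchecked, the real rate may be much higher, and the budget is provisional.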